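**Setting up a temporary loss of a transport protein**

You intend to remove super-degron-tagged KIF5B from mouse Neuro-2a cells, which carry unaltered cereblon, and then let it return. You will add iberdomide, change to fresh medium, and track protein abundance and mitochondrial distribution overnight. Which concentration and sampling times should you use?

**Watch for a second decline.** Weak mouse cereblon makes 1 μM tempting. However, tagged EGFP in several mouse lines recovers only briefly from 0.1 or 1 μM, gaining signal at 3 h after washout and losing it at 6 h. Anecdotally, washing again after 2 h is no cure. With 10 nM, EGFP depletion is nearly as fast, and recovery persists at around 70%.

**Check your own cells.** This pattern has yet to be established for KIF5B or Neuro-2a. Give vehicle, 10 nM and 1 μM for 6 h and wash them alike. Quantify KIF5B and a reference separately at 0, 3, 6 and 24 h afterward.

**Adjust if necessary.** Titration carries no guarantee, but test 1 and 3 nM if 10 nM relapses, or follow 30 and 100 nM through washout if only 1 μM depletes well. If neither dose depletes, try humanized cereblon.

**Choose the dose.** When both deplete and recover durably, take the deeper knockdown. When only 10 nM does both adequately, use 10 nM.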